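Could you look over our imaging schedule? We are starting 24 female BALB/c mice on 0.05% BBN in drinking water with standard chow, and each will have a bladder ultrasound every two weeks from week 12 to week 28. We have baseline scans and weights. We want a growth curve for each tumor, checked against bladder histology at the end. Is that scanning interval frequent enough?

Where and when you scan matters more than the interval. In BALB/c females on this regimen, cancer arises mainly in the renal pelvis and ureter. Expect it in nearly nine of ten evaluable mice by weeks 17–20, with bladder cancer in a fifth or fewer. A mouse could waste away and die with clear bladder scans.

Include both kidneys and ureters from week 4, and start checking weight, water intake, hunching and hematuria in the first month. Move the endpoint to about week 17 and allow for earlier losses.

Ultrasound can miss small lesions, and a dilated pelvis does not prove cancer. Collect both kidneys, both entire ureters and the bladder from every mouse, including any found dead. Section them even if they look normal, compare them with untreated mice, and score each site separately. Invasive upper tract tumors with normal drinking support cancer as the cause of a decline. Otherwise, investigate further.

Keep the chow constant, because diet can change the tumor site. The evidence is limited, so confirm site and timing in a pilot before booking the full series.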